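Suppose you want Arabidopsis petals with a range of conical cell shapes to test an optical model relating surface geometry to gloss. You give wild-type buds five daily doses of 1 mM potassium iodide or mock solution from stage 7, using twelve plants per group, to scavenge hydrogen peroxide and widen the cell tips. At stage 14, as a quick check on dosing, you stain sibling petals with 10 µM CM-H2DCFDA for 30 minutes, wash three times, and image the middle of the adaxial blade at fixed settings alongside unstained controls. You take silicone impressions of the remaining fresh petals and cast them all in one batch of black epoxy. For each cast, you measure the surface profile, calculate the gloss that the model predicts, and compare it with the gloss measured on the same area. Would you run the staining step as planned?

My test of the model compares two numbers from the same patch of epoxy, the gloss predicted from its measured profile and the gloss it actually shows. Peroxide concentration enters neither. The iodide is there to broaden the range of shapes, so I can judge the stain by the modest job it has, which is to suggest whether the treatment reached the tissue.

Even for that job, it is a rough instrument. Iodide should lower the signal by removing peroxide, but five doses could also stress the buds and raise other oxidants, to which this dye responds. Altered cell surfaces might change dye loading as well. I could therefore see unchanged or brighter fluorescence in petals whose tips had widened perfectly well. Direct quenching by iodide worries me less, since 1 mM is low for that and the petals are washed three times. The unstained controls account for autofluorescence, and fixed settings on a consistent region keep the images comparable.

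What would a misleading stain cost me? If I were claiming that peroxide controls cell shape, it could cost a great deal. Here I will profile every cast regardless, so I will see directly whether the shapes span a useful range. A cone widened by some other action of iodide tests the optics just as well. Any effect on pigment or internal scattering is left behind when I copy the surface into a single batch of black epoxy, and modest casting distortions are included in the profile I measure.

Nor can the staining damage the specimens that matter, because the soaking and washing happen to sibling petals while the impressions come from fresh ones. With twelve plants per group, I can spare those few. A more specific peroxide assay would take extra work without changing any comparison I intend to make.

I would run the staining as planned. I am only moderately sure that the treated petals will look dimmer, but I am confident that the gloss test stands either way.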